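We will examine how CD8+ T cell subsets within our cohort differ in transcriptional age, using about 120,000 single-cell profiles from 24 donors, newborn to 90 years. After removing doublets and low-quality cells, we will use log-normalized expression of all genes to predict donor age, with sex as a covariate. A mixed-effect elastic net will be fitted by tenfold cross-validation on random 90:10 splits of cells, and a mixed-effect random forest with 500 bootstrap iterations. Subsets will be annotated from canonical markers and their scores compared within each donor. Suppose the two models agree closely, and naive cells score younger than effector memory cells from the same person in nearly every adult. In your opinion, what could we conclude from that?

Random splits of cells put every donor in both training and validation sets, so the models could partly recognise donors or batches, and cross-validation will overstate accuracy for new people. That would matter for a portable age predictor. The question here, however, concerns subsets within the same people. A donor's naive and effector memory cells share that donor's age label and batch, so a donor-wide offset cancels in the comparison. Memorising donors would tend to pull both subsets towards one score, which would not explain a gap running the same way in nearly every adult.

Agreement between the linear and tree-based models suggests that the ordering does not depend on the algorithm. The score summarises age-associated expression, including the shift from naive to memory programmes over life, and should be reported in those terms, with donors as the replicates.

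You could conclude that, within this cohort, naive CD8+ T cells have a consistently younger transcriptional profile than effector memory cells from the same adult.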